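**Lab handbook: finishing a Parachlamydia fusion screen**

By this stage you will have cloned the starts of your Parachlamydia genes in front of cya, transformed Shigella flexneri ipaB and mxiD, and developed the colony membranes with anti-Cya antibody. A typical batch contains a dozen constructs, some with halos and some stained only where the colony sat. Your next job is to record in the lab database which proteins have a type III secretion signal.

1. **Enter "signal" for halos seen only with ipaB.** Enter no negatives yet. Secreted fusions often lack halos even with good expression and controls, and among strong candidates most of the blanks may prove positive.

2. **Put every other construct through a liquid test.** This step matters most, since anything you skip could be a lost signal. Do not select by prediction score, because software also misses signals. With a small batch, you can begin here next time.

3. **Separate exponential cultures of both strains into pellet and supernatant.** Concentrate the supernatant about 25-fold relative to the pellet, since released protein is dilute, and blot both for Cya.

4. **Reprobe for each construct.** Finding cAMP receptor protein only in the pellet rules out lysis. Finding IpaD in the ipaB supernatant shows that this transformant can secrete.

5. **Weigh the released protein against the total made.** A very abundant fusion can leave a faint supernatant band without having a signal. Calculate (S/c)/(S/c + P) from unsaturated bands, where S is the supernatant intensity, P is the pellet intensity, and c is how many times more culture the supernatant lane represents. Include known secreted and non-secreted fusions, because no cutoff has been validated.

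6. **Log the call with its assay.** Use "signal" for a clear share released from ipaB but not mxiD. Use "no signal" for an expressed fusion with no supernatant band, or just a trace despite very high expression. Use "unresolved" when expression or a control fails, or mxiD releases it too, since these results cannot be interpreted.

7. **Revisit the negatives.** Inspect start codons and orthologs in case you fused the wrong segment. Even a correct fusion can display its signal poorly.

8. **Qualify the positives.** Test fusions from cytosolic Parachlamydia proteins to gauge false positives. Recognition by Shigella does not show that a protein enters the amoeba.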